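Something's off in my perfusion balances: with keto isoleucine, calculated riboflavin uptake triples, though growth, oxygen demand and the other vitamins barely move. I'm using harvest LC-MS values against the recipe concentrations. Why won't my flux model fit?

Most likely, keto isoleucine is depleting riboflavin before the cells see it, and using recipe concentrations books that loss as uptake. With growth and oxygen demand unchanged, the model has nowhere to put three times as much. I'd consider three causes, in this order:

- Keto isoleucine is degrading it in the feed. Much can be gone even in fresh, refrigerated medium, while thiamine stays essentially unchanged. Light may contribute, but the mechanism is uncertain. Try adding the keto acid just before use or feeding it separately. Cover bags, tubing and glass vessels, keep the feed cold, and shorten bag residence time, then confirm by assay that these help.
- Preparation left the keto medium with less. Riboflavin dissolves poorly and degrades in alkali, so a different mixing order or pH adjustment could explain it. Add separately neutralized keto isoleucine to one half of a shared base batch.
- The LC-MS is reading low. Keto isoleucine or one of its products may suppress the riboflavin signal. Use an isotope-labeled internal standard or standard addition.

The quickest check is to measure freshly made medium, feed at the reactor inlet near the end of a bag, and harvest from both conditions in one analytical batch. Collect into amber tubes and spike a duplicate of each with riboflavin. Poor spike recovery points to the assay, a low fresh value to the keto acid (or preparation, if the bases differed), and a drop by the inlet to storage loss.

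Alongside that, hold both media without cells, lit and foil-wrapped, at feed and reactor temperatures for your usual residence times. Faster loss in the lit keto medium would support photochemistry, while loss under foil means shielding isn't enough. Measure keto isoleucine too, and look for lumichrome as supporting evidence, though breakdown products may be undetectable.

Then recalculate with each condition's measured inlet concentrations, subtract any cell-free loss in the vessel, and include the bleed in your outflow. Propagate the measurement errors as well: if control harvest is 90% of recipe, a fall to 70% is enough to triple apparent uptake.

For existing runs without retained feed, leave riboflavin out of the fit and state why, since it contributes negligible carbon. If the model still fails, check that it includes keto isoleucine uptake and transamination, allowing leucine and valine as amino donors as well as glutamate.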